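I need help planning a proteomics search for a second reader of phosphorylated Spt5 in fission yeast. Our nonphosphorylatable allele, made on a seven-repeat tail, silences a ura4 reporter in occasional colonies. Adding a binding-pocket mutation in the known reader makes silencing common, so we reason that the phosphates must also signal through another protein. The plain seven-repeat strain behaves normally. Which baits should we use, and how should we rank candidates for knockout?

First find out whether the synergy survives on the native eighteen-repeat tail, because your case for a second reader rests on it. Removing eleven repeats is a further mutation, and it can make two defects in one pathway synergize strongly. Neither your normal control nor a full-length phosphosite mutant tested alone can exclude that.

Synthesize the fully substituted eighteen-repeat array and install it at the spt5 locus. Measure silencing in replicate cultures of all eight strains, combining long or short tail, intact or substituted sites, and normal or mutant reader. Within each length, take the single-mutant frequencies a and b. Provided background is negligible, compare the double with a + b − ab for independence and max(a, b) for epistasis, showing uncertainty.

If the full-length double is epistatic, your genetics no longer calls for a second phospho-reader. Ask instead how tail length buffers the defect. If synergy remains, the search is reasonable, although partial-function alleles could still explain it. Then use phosphorylated and unphosphorylated full-length baits, and rank candidates by reproducible preference for the phosphorylated one.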